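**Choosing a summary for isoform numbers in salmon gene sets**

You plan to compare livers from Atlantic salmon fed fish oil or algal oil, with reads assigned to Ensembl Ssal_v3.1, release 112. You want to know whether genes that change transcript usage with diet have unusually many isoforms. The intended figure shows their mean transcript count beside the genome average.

**Action.** Tabulate distinct transcripts per gene in the original, unfiltered GTF before drawing anything. Counts in this release halt at ten. Plot the distributions with a final bin marked "≥10", and give the percentage of each set in that bin.

**Reason.** Bars of means treat ten as an exact value and hide how many genes have reached the ceiling. Whatever causes the stop, it does not establish a biological limit.

**Background.** Replace the genome average with genes that passed your filters and were eligible for usage testing. The genome includes single-transcript genes, which could never enter your significant set and so make it look rich in isoforms by comparison.

**Test.** Try a permutation Wilcoxon test first. Give genes at ten the same top rank and permute labels among genes of similar expression. Repeat with the tens removed from both sets to learn whether they drive the result.

**Exclusion.** Removing these genes has not been shown to reduce bias, and the lowered means describe only the genes remaining. Retain them in the main figure and in the diet expression analysis.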